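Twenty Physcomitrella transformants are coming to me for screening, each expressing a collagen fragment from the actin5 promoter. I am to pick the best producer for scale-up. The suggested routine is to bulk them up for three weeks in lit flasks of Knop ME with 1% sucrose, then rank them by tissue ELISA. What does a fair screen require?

Giving every clone the same medium won't be enough. Three weeks on sucrose can leave a productive actin5 moss line with no ELISA signal. I can't say how many of mine would react that way, but I could end up discarding the best one. I'll therefore grow them all in the light without sugar and rank their total product.

The auxin NAA is a better prospect for boosting yield. I'll take the leading clones into sugar-free batch reactors and try 10 µM on day 3 against untreated controls.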